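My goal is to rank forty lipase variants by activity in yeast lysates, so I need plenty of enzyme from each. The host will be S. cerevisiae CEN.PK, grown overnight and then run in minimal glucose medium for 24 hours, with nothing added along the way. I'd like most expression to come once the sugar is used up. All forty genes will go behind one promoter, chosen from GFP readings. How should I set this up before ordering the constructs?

The usual shortcut is to compare promoters on fresh ethanol, and its flaw is that fresh ethanol doesn't predict the end of a glucose batch. It would steer me toward ADH2, which in this strain and type of medium is around thirty times weaker after the diauxic shift than on supplied ethanol. I could end up with forty lysates too feeble to rank. The reason for the gap is unsettled, but I don't need it to plan properly.

What I need most is a time course in the very medium the variants will grow in.

I'll make GFP fusions to SSA1 and HXT7, since both come up after glucose runs out with no inducer. ADH2 can go in as a third candidate, and the untagged parent will tell me the autofluorescence. I'll match vessels, fill volume and inoculum to the planned variant cultures.

Every few hours I'll record GFP and OD600 and save supernatant for glucose and ethanol assays. Those assays will show when the cells change over, and whether my harvest really falls after that point. Then I'll compare background-corrected fluorescence per OD at 24 hours, with a 48-hour sample to see what waiting would buy.

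It's tempting to pick HXT7 now, since in buffered minimal flasks it peaks at about a day and SSA1 at about two. But the HXT7 peak is modest, and SSA1 could be ahead while still climbing. A one-day harvest means testing both. If I could wait two days, I'd start with SSA1.

Do I need the lipase fully off on glucose? No, so SSA1's early expression is acceptable. ADH2 only stays if it turns out strong after the shift in my medium.

Brightness isn't enzyme yield, so I'll put the parent lipase behind both SSA1 and HXT7, assay the 24-hour lysates, and order all forty with the winner.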